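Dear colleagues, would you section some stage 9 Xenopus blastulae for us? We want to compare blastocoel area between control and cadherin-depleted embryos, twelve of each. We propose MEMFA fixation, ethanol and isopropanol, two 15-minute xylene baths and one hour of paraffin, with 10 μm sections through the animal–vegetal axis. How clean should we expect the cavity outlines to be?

They may be ragged. Your schedule allows only minutes to flush a compact, heavily loaded interior. If one fluid leaves such a region slowly, a later one that can't mix with it is shut out, and the region ends up unsupported.

The blastocoel floor is made of large cells full of yolk. Alcohol probably lingers there and obstructs the wax, although that is only a proposed explanation. If the floor breaks away under the knife, the cavity will look too large, and you could mistake the loose fragments for an adhesion defect.

We suggest lengthening the clearing to overnight. This goes against the general warning about brittle tissue, but it is reported, on qualitative evidence, to help with yolk-rich Xenopus stages. Both groups would have a day in 70% ethanol, an hour in absolute ethanol and an hour in absolute isopropanol. They would then spend 12–16 hours in pure xylene and one hour in paraffin at 65°C. Please add some spare controls, so that we can confirm an unbroken floor and roof before cutting the experimental embryos.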